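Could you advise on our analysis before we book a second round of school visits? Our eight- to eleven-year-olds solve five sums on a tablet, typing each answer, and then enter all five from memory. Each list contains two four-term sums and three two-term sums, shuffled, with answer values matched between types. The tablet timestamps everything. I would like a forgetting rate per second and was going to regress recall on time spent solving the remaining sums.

Your model also needs the length of the sum that produced each answer. Expect poorer recall of four-term answers, despite matched values and although their retention starts only after solving. In your lists, those weaker answers have fewer long sums left to follow them, so your slope would understate forgetting and might change sign.

1. For the coming visits, draw each sum's length independently. Always having two long sums prevents you from separating preceding, own and subsequent lengths. Balance orders over visits, because children improve with practice.
2. Count recall as correct when it matches the answer originally typed.
3. Tabulate existing data by position, own length and later long sums. Discard delay contrasts unmatched on the first two.
4. Fit logit(probability correct) = child intercept + position + visit + b × own sum long + d × subsequent solving seconds, with position as a factor.
5. Remove b and refit. A flatter or positive d points to masking.

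After checking consistency across positions and visits, report both b and the adjusted d. Avoid calling d decay, since later sums also interfere.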